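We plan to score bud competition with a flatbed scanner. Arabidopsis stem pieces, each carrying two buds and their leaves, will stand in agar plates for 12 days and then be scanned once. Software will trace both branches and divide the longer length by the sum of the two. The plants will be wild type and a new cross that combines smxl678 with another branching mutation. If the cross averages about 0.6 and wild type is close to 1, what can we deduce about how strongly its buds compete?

Each length on a scan is the bud's starting length plus all its daily gains. A sum keeps no record of when those gains were made.

Call the top and bottom lengths T and B. The software calculates the relative growth index, RGI = max(T, B)/(T + B), which runs from 0.5 for equal buds to 1 for complete dominance.

Now neglect the starting lengths. If both buds grow together to length L, RGI is L/2L = 0.5. If one grows alone to L, RGI approaches 1. Let it stop there while the other grows to length x, and RGI becomes L/(L + x), which falls to 0.5 as x reaches L. Opposite histories give the same scan.

This handover often occurs in Arabidopsis SIP1pin1smxl678 explants, and it also occurs in brc1brc2smxl678. Whether your cross shares it is an open question, but if so, 0.6 would conceal a period of dominance. Since the missing information is order, the measurement has to include time.

1. Scan every plate daily through day 12, or about day 19 if the cross is slow, keeping track of each bud.
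2. Calculate RGI only for explants with a bud that grows faster than 2.5 mm/day, because two dormant buds also score near 0.5. Report the percentage of active explants separately.
3. Plot T against B for each explant and join successive days.
4. Read the direction of each path. Simultaneous growth raises both coordinates and gives a diagonal. Dominance raises one and follows an axis. A handover follows an axis and then turns toward the diagonal.

The plots recover the order of growth without supplying a corrected score. If no paths show a handover, keep the final scan's RGI. If some do, present the paths with RGI and do not interpret 0.6 as weak competition.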